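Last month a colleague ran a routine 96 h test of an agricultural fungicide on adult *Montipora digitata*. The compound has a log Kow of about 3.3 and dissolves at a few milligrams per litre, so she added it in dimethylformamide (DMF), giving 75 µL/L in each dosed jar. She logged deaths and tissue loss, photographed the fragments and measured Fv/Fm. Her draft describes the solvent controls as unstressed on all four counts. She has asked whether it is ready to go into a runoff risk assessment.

The draft is not ready, because "unstressed" goes beyond what she measured. At around her DMF dose, something like half of the fragments may throw out their mesenterial filaments, which are digestive threads. Her four endpoints can remain unchanged at twenty times that dose, so neither a clean control nor staying under the customary 100 µL/L rules out stress. The onset is uncertain, being known from one clone, and any influence on the fungicide's toxicity is untested.

I recommend rerunning the test from a saturated seawater stock.

1. She should stir more fungicide than will dissolve in seawater for a minimum of 48 h, using glass at the exposure temperature.
2. Once it has settled for at least an hour, she should remove the central 80% by glass pipette, avoiding solids.
3. That stock sets the maximum dose. A pilot should guide its dilution, because lethal levels can be hundreds of times those that bleach.
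4. Every group needs six fragments in separate jars, including seawater controls and a 38 µg/L nominal copper group that should bleach without deaths or reduced Fv/Fm.
5. Solutions need replacing at 48 h, and more frequently if analyses of fresh and aged water show losses above 20%. Mean measured concentrations apply whenever 100 × measured/nominal is outside 80–120%.
6. Bleaching is the greyscale brightness gained between standardized photographs, expressed across all fragments as 100 × (value − minimum)/(maximum − minimum).
7. The proposed checks for negative controls are full survival, tissue loss in one fragment at most, initial Fv/Fm no lower than 0.45 and bleaching no higher than 30%.
8. The assessment should use whichever is lower, the LC50 or the bleaching EC50.

If she must keep DMF, she should equalise it at roughly 6 µL/L or below and inspect solvent and seawater controls by stereomicroscope for ejected filaments and deep polyp retraction. A higher frequency with solvent would require a further reduction and a warning about confounding.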